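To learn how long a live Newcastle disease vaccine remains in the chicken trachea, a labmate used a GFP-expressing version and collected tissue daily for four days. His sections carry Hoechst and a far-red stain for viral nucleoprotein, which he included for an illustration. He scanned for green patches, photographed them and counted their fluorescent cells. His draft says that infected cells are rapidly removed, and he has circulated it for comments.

The draft's conclusion holds only if infected cells stay green for all four days, and he has not checked that. With GFP-expressing rabies vaccine in fox tonsils, reporter and nucleoprotein initially coincide, but cells rich in nucleoprotein can lack GFP from the second day. A green count then falls even if those cells remain. Support for this is limited and comes from another virus, so he needs to compare his own markers over time before choosing one.

He should rescan the sections in far red, because his existing photographs exclude any patch that had no green signal. Using unvaccinated trachea and secondary-only sections to set the cutoff, he should mark every nucleated cell with cytoplasmic nucleoprotein, and only then read its GFP.

For each bird and day, let f be the share of marked cells lacking GFP. Requiring green recovers 1 − f of them. If f rises with time, he should rebuild the curve from nucleoprotein counts, dividing by all the tissue surveyed. If f stays near zero, his original marker was adequate.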